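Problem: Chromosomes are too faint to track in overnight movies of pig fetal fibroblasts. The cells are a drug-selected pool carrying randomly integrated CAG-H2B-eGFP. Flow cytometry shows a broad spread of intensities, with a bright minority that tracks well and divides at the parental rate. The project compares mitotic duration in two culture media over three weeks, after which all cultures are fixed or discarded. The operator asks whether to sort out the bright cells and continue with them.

The standard fix is to keep CAG and select bright cells, which becomes risky when those cells are used to clone pigs. Such animals can seem well at birth and suffer severe neurodegeneration three to five months later, probably from too much histone fusion. A herd therefore calls for the dimmer heterozygous IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region.

These fibroblasts, however, will spend three weeks in dishes and never produce an animal. There is no nervous system to damage, so keep the construct and sort as proposed.

Gate on live single cells bright enough for reliable tracking, and let them recover. Split the same sorted population between the two media so that reporter levels match. Use the lowest illumination that resolves chromosomes, with identical settings for both conditions. As in any live imaging experiment, confirm that the sorted cells still grow like the parental culture and that mitosis does not lengthen as the movie proceeds, which would suggest light damage. Then collect the movies and compare mitotic durations.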